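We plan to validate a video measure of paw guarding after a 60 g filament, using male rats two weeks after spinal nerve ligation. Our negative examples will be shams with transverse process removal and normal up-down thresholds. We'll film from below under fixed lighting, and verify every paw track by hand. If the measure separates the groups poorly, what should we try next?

Tracking error would be most people's first suspect, but your manual verification covers it. Consider instead that your negatives have all received a real intervention. If it evokes some of the response being measured, even a perfect assay will show a narrowed gap. One immunological control reagent is silent on a plate yet, for unexplained reasons, can activate T cells when given to dendritic cells at high doses.

Your shams qualify near threshold but are filmed far above it. You might reject the measure for detecting real sensitivity.

Operated-side hyperalgesia can persist in two-week shams whose thresholds and weight bearing look normal. The literature is divided, so find out in your own animals. Enrol age-matched naive rats now, because you need preoperative readings. At baseline and day 14, manually grade reactions from 0 (none) to 4 (licking or biting) across filaments up to 100 g. If the area under the curve beyond baseline threshold rises more in shams than in naive rats, use the naive rats as your negatives.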